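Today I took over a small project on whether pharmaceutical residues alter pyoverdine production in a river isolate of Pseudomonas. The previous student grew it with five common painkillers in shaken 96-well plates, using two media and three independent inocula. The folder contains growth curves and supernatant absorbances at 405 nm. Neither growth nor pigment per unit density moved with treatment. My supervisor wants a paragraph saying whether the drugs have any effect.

What strikes me is that this isolate was only ever tested in wells. If scarce oxygen kept its pigment low there, inhibition could be invisible in both media. Support for that concern is slim outside P. aeruginosa, so I should check directly.

I'll retest all five drugs at their highest screened doses that spare growth, using one of the original media, with 5 mL per 50 mL conical flask at about 180 rpm. Beside them I'll run plates matched for inoculum, medium, solvent, and temperature. Each vessel type gets solvent controls and three biological replicates, harvested at a similar growth phase.

I'll correct the absorbances with drug-only blanks, divide by density, and estimate treated-to-control ratios with confidence intervals for each vessel. I'll also see whether the plate controls make less pigment.

If both sets of intervals rule out a meaningful change, I can say so for those conditions. A disagreement means reporting both and doing a dose response in the responsive vessel. For today, my paragraph can only say that nothing was detected in microplate cultures.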